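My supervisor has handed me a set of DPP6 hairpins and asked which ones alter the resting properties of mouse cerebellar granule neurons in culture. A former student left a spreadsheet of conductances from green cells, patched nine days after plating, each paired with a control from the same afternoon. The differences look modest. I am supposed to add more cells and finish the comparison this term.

Those numbers came from neurons caught while their electrical properties were still developing. The cells settle at about two weeks, when losing DPP6 changes conductance much more. Pairing controls by afternoon removes drift, but neither that nor extra day 9 cells can supply an effect that isn't there yet.

I'll start fresh cultures and interleave all hairpins on days 14–18, once controls fire repetitively and hold a steady resting potential and input resistance across days. The size of the early shortfall is unknown, so I'll check with a pilot around days 10, 14 and 18.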